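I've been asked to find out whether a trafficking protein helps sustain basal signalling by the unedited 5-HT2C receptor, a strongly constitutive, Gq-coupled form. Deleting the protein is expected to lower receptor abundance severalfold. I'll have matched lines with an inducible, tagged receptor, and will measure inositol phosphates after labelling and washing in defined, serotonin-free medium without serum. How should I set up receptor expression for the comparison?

The obvious worry is serotonin from serum posing as basal activity, but these cells will be washed and assayed without either.

What concerns me more is that I could make the comparison under conditions so generous that both lines succeed. When a response needs only part of what is available, healthy and impaired samples both reach its top. Detergent tests of membrane rafts have this trouble: weakly and firmly associated proteins both resist extraction in the cold, and only an intermediate temperature separates them.

Full induction could be my cold extraction. The deletion might remove most of the receptor yet hardly move the signal, and I would call the trafficking protein dispensable.

For 5-HT2C that is a suspicion, but US28 sets a precedent. Its ligand-independent signalling behaves as though most receptors were spare, probably through downstream saturation. About half the signal outlasts removal of over 90% of the protein, and strong signalling can outlast the band itself. I'll therefore titrate induction in the normal line, measuring receptor and inositol phosphates together and subtracting the background of receptor-negative cells. Then I'll compare both lines at the dose giving half the maximal signal, where a severalfold loss should show.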